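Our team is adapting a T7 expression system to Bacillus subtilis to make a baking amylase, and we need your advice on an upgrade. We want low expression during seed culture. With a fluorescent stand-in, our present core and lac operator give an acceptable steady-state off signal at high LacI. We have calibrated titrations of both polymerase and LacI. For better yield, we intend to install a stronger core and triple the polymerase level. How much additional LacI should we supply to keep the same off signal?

There may be no sufficient amount. In E. coli, repressed T7 promoters keep a leak proportional to drive, x = T/K_A, where T is polymerase level and K_A is the core's activation constant. If that holds here, tripling polymerase and using a core with one quarter the K_A would raise the floor above background about twelvefold.

Estimate it before building the production strain:

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

Measure background β without polymerase. Fit maximum α, K_A and a free exponent m from your unrepressed titration. Take K_R and n from the response to LacI level R. Extend that curve until output flattens while LacI still rises, then calculate δ = (floor − β)/x. Measure the stronger core unrepressed at subsaturating polymerase to obtain its K_A, and reuse the repression parameters.

Extra LacI shrinks only the fraction. If your acceptable off signal is L, drive must stay below (L − β)/δ. Otherwise, lower polymerase during seed culture, or try another operator arrangement and refit K_R, n and δ.

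Transfer to Bacillus is an assumption. Test both cores at two polymerase levels with saturating LacI, and check that floor minus β is proportional to x.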